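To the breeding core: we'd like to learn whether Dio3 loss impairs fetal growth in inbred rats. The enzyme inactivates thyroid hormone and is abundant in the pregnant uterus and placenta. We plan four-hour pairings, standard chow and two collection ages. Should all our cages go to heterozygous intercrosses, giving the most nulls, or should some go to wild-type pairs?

Uncertain conception time is what people usually raise about fetal weights, but your short pairings cover that.

I'd look instead at the first option's lack of any group beyond the mutation's reach. Controls that are partly affected make a real effect look slight. Cancer immunologists see this when T cells lacking a targeting receptor clear residual tumor anyway, possibly by recognizing it as foreign, so late remission says little about the receptor.

Your equivalent is a wild-type fetus carried by a heterozygous dam among mutant siblings. If they all lag together, you could wrongly report that growth doesn't need Dio3.

Please take the second option. In mouse Dio3 intercrosses, even wild types can be delayed or malformed, probably from disturbed hormone exposure. That evidence comes from one strain, so rats need their own check. We'll run wild-type pairs from your colony concurrently for both collections, matching age and parity. Compare genotypes within litters, and the two wild-type groups across dams. If those groups agree within a narrow interval, littermates will do for that outcome. Otherwise, check litter sizes and report both baselines.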